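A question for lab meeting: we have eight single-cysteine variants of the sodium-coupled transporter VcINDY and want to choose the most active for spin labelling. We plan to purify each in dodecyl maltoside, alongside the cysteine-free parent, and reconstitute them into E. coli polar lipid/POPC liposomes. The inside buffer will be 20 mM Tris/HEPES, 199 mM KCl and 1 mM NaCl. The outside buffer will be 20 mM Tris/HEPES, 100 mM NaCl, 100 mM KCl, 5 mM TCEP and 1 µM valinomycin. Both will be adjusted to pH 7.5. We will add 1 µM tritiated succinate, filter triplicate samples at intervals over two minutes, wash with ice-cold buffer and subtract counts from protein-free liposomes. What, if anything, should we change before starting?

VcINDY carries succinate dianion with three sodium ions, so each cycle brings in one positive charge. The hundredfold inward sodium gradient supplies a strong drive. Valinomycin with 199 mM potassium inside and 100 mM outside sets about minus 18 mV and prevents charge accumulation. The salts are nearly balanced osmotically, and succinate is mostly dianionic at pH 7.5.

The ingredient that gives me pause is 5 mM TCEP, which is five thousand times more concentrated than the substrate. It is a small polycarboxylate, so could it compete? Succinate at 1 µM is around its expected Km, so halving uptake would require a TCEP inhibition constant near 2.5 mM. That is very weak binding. Can I exclude binding that weak from shape alone? TCEP is bulkier than succinate, but its arms are flexible, and two carboxylates might reach the site while the third points into solvent. If the inhibition constant were 0.25 mM, still hundreds of times the succinate Km, simple competition would remove about nine tenths of the uptake. The parent would suffer too, and counts near background could not rank anything.

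This makes inhibition a real risk. Whether it happens, and how strongly, cannot be worked out from the structure, but assaying the parent with and without TCEP would show it.

There is little to gain by accepting that risk. Cysteines kept reduced during purification should mostly stay reduced through a two-minute assay, so the outside buffer needs no reductant.

I would omit the 5 mM TCEP from the outside buffer, leave the rest of the design as written and rank the variants by initial rate. I would include one extra parent sample with TCEP to learn whether it matters, and normalise rates to incorporated protein, since reconstitution yields can differ. I cannot say how much TCEP would inhibit, but I am fairly confident the assay will identify your most active variant without it.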